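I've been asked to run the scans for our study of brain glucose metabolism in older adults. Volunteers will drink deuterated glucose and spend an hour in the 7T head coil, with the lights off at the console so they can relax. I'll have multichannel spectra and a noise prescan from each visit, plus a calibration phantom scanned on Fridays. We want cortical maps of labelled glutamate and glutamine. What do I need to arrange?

Turning the lights off at the console leaves their main breaker on, and that is the part I need to change. Room lighting can add receive noise around 46 MHz, and switching off the breaker lowers it. The console control probably won't get rid of as much, and my peaks will be small to begin with.

I'll start with facilities. I need them to locate the breaker, list what it powers and agree to my operating it. They must also confirm that I won't lose the oxygen monitor, ventilation, intercom or emergency lighting.

At each visit I'll mention the darkness, shut the RF door and turn off the breaker, even when the room already looks black. After checking that I can still monitor the volunteer, I'll take the noise prescan and all the spectra. Power goes back on before the table comes out.

Fridays need the same routine. Our quantification assumes that phantom and volunteer have similar noise covariance, so matching the conditions is a sensible safeguard.

I shouldn't promise better concentration estimates. The noise effect is known from only one room and head coil, and what it does to the final maps isn't established.

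Could I get away with the console control? To find out, I'd load the phantom, leave our session equipment running, close the door and lock gain and bandwidth. With transmission disabled, I'd record deuterium noise in three rounds, each covering lights on, console off and breaker off. Then I'd compare standard deviations and spectra channel by channel.

If the breaker is quieter beyond the variation between rounds, it stays in the protocol, though I won't have learned the cause. If both off conditions are equally clean, the console will do. Interference throughout would send me to the shielding and other equipment. For now, I'm contacting facilities and putting "breaker off" on both run sheets.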